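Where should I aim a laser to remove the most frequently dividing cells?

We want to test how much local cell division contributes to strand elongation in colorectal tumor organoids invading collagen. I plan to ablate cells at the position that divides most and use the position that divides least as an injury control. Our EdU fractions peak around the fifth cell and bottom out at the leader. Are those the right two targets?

Don't assign them yet, because your control might be the position that divides most. Cells in invading strands can complete S toward the back and advance during G2. Shooting rank five would then remove cells due to divide farther forward, while shooting the leader could remove one about to divide.

Map the divisions first. In sister cultures, score EdU, phospho-histone H3, and G2 cells (cytoplasmic cyclin B1 without phospho-histone H3) by rank. A G2/S ratio that grows toward the leader points to drift. Back this up with EdU exposures of 15 to 120 minutes followed by immediate fixation, looking for older, EdU-negative G2 cells in front of the positive ones. Two-color FUCCI is no shortcut, since it lumps together the phases you must distinguish.

Pick provisional targets from raw mitotic fractions. Reports of drift are inconsistent, so confirm them by measuring divisions per cell-hour in unablated strands. If leaders come out on top, ablation will remove both a division site and the cell guiding invasion, and slower elongation cannot be attributed to lost divisions alone.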